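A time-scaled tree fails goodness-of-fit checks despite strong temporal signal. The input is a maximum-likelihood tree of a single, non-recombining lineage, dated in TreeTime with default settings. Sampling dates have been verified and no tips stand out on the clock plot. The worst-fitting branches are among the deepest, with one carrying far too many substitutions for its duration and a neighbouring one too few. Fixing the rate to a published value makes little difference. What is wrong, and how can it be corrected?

The root is most likely misplaced. An excess of substitutions on one deep branch and a deficit on its neighbour is what you get when the root sits at the wrong point along a branch, or on an adjacent one. By default, TreeTime reroots by least-squares regression of root-to-tip distance on date, which treats tips as independent and can choose badly even with a strong temporal signal and a perfectly strict clock. Fixing the rate cannot help, because the substitutions remain divided wrongly between the two sides.

The quickest check is whether the two branches descend directly from the root. If so, add their substitutions and compare the total with the rate multiplied by alignment length and their combined duration. A reasonable total with a lopsided split points to the root position.

To correct it, refit with BactDating, treedater or LSD with root search enabled. These estimate the root together with the dates, so its position has to fit the individual branches. In BactDating, convert branch lengths to substitution counts and run `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`, then compare the root with TreeTime's. BEAST can also infer the root jointly with the dates and show how uncertain it is.

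To stay with TreeTime, use that root, or rebuild the tree with one or two close outgroups, root on them and prune them. Rerun with --keep-root, without which it will reroot again. You can also date several candidate roots this way and compare their fit, including different positions along the current root branch. Rerooting with --covariation accounts for shared ancestry, but is still a regression and may not be enough. Whichever route you take, repeat the same diagnostics afterwards. Both residuals should shrink together, and the root date may move.

If no plausible root helps, check the deep topology and the substitutions assigned to the long branch. Poor support suggests a wrongly resolved node, so refit with a better substitution model or collapse it. Changes clustered in one region suggest misalignment, which calls for realigning or masking.

Real rate variation is the remaining explanation, and would justify a relaxed clock using --relax, treedater or BEAST. Leave that until last, because it can absorb a rooting error and improve the fit while leaving the dates wrong.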